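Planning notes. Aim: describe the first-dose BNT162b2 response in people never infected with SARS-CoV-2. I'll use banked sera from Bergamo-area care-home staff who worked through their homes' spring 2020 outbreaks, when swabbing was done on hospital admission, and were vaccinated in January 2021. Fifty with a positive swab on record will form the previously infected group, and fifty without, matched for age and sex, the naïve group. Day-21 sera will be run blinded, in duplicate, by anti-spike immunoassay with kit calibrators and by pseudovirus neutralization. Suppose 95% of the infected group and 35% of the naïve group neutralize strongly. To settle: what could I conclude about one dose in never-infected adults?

The conclusion depends on whether having no positive swab means never having been infected. These staff worked through care-home outbreaks in an exceptionally hard-hit area, at a time when swabbing required hospital admission. Most infections in working-age adults never lead to admission, so most infected staff would have no positive record and would qualify for the naïve group.

That matters because one dose acts as a booster after even a mild infection, usually producing high neutralizing titres by day 21, whereas a true primary response is generally modest. As a rough illustration, if 5% of truly naïve people and 95% of previously infected people neutralize strongly, unrecognized infection in one third of the group would give exactly 35%. That proportion is entirely plausible in this workforce, so hidden infection could account for most or all of the 17 or 18 strong responders. Matching and assay calibration cannot correct it, and day-21 anti-spike antibody arises from both infection and vaccination.

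The swabbing policy also enriches the documented group for severe disease. This limits how well its 95% represents milder infections, but matters less for the stated aim.

The 35% therefore cannot be taken as the one-dose response of never-infected adults. It most likely overstates that response substantially, with titres splitting into a low primary cluster and a high recall cluster. The group should be redefined using pre-vaccination sera negative for both anti-spike and anti-nucleocapsid antibodies. If only day-21 sera exist, a sensitive total anti-nucleocapsid assay will identify many hidden infections, since the vaccine encodes no nucleocapsid, although waning over ten months will leave some undetected. A firm estimate needs baseline-seronegative participants, from another cohort if necessary.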